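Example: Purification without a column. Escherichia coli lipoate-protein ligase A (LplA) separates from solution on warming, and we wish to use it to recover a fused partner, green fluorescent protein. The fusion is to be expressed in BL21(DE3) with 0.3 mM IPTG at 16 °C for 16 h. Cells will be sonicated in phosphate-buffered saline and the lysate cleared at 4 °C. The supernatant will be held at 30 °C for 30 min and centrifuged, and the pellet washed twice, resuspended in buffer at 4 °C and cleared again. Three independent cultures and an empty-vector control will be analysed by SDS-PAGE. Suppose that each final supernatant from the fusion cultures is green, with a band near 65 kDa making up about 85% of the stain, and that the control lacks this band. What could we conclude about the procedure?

If I follow one fusion molecule through this, it starts by folding slowly at 16 °C, with ample time for its GFP chromophore to mature. After sonication it must stay dissolved through a cold spin, which leaves inclusion bodies and debris behind. It then spends half an hour at 30 °C, where its LplA portion associates with others until the assemblies are large enough to sediment. That temperature is mild for both an E. coli enzyme and GFP.

Could it nevertheless have aggregated irreversibly? The warm pellet would look much the same either way. But the molecule next meets cold buffer and another spin, and an irreversible aggregate large enough to pellet before should pellet again. To mislead me, such material would have to supply most of the band in the final supernatant, which is implausible. It could reduce recovery, but what I collect has returned to solution, and its colour shows that folded GFP is present.

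I also wonder about the washes, since a molecule in a chilled centrifuge or cold wash buffer could redissolve early and be poured away. That again would cost yield without creating a false product, and the result shows that a useful amount survived. I would keep those steps near 30 °C. Simple carryover of soluble lysate could hardly survive two washes and give such a dominant band.

I would conclude that the procedure works as a reproducible, column-free purification. The band matches LplA at about 38 kDa plus GFP at about 27 kDa, it is absent from the control, and the fusion is recovered in soluble, fluorescent form at roughly 85% of the stained protein after a warm and cold cycle. The product is still the fusion, and its yield would need measuring, for example by comparing fluorescence in the cleared lysate and final supernatant.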